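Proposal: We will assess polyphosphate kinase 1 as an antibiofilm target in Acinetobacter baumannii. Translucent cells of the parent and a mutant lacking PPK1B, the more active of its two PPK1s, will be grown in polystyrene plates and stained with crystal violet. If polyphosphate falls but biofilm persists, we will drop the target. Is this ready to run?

Review: Not yet. The stopping rule passes judgement on an enzyme family after removing one member. Wherever several enzymes make one product, a fall in that product shows that the missing enzyme helped supply it. A trait can still depend on another, even a minor supplier. Here the mutant keeps PPK1A, so you could underestimate what an inhibitor of both would do and discard a useful target.

In this species, losing PPK1B can lower polyphosphate and spare biofilm, while losing PPK1A does the reverse. Nobody knows why, and results from other labs are mixed, so check it in your strain.

Please add a PPK1A mutant, matched for phase variant and passage, and measure polyphosphate and biofilm separately. Keep it even if its polyphosphate is normal. If neither single mutant loses biofilm, test the double. Treat every strain with vehicle or gallein, which inhibits both PPK1s and PPK2, at a dose that spares growth. Confirm any defect by complementation, and rewrite the rule so that rejection requires covering both copies.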